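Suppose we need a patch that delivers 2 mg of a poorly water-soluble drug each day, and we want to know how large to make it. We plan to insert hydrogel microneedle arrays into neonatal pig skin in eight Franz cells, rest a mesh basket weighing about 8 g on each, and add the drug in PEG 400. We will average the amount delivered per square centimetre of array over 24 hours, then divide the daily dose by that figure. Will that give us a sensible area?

Only if the needles are in the skin. With that basket under PEG 400, some cells deliver well, while others end with displaced, unswollen needles and deliver essentially nothing. Average them together and you inflate your patch. Should half the arrays be loose, you would calculate about twice the area.

If the needles are escaping before they swell, holding them firmly from the start ought to help. What we can say is that a clamped grid keeps most arrays in place for a day, which need not make it the best restraint available. Insert the array, surround it with a 0.5 mm steel spacer ring for swelling room, and cover it with a rigid open steel grid. Clamp that between donor chamber and skin, then add 1 mL of formulation.

Pilot several grids beside several baskets, inserting identically, and inspect each array as you dismantle. Keep the basket if all its arrays stay embedded; otherwise take the grid if it holds more reliably. Then report any loose arrays separately, and divide your 2 mg by the mean daily delivery per square centimetre from the embedded ones.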